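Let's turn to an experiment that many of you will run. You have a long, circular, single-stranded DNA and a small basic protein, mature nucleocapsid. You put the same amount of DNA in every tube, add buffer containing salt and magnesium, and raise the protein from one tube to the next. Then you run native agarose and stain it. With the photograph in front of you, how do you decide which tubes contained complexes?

A long single strand is a floppy coil, and pulling it together can speed it through a gel more than the protein's mass and charge slow it. So if you only look above the free band, you can miss the binding. Look below it too.

With dilute circles and magnesium, NCp7 gives you a faster band, fastest at about one protein per eight to ten nucleotides. Try 1 ng/µL DNA, which is roughly 3 µM nucleotides, in 100 mM NaCl and 1 mM magnesium, and titrate through 0.3 to 0.4 µM protein. Count that fast band as bound, compact DNA.

What about smears and bright wells? Those come from a separate step, in which particles fuse. You encourage it with concentrated samples, surplus protein, low salt, missing magnesium or linear DNA. To check, dilute protein and DNA together, and the smear should give way to the fast band. Then confirm single particles by atomic force microscopy. We know this mainly from one protein family, so find the thresholds again if you change proteins.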